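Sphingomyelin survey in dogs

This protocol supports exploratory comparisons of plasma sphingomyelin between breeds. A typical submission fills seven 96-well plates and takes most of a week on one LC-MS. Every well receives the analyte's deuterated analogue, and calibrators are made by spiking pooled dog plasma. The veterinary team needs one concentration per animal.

Most analysts would calibrate once and trust the internal standard thereafter. However, sphingolipid area ratios can drift even against a co-eluting analogue, multiplying results by the current slope divided by the original one.

1. Run a full curve with every plate, evenly spaced, and one at the end, so that every sample has calibration nearby.
2. Randomise breeds and spread six pooled controls through each plate, to separate biology from timing.
3. Fit each curve as R = a + bC, weighted 1/C, where R is area ratio and C is concentration. Keep the fits separate, because pooling leaves drift uncorrected.
4. Exclude unreliable curves by requiring r² above 0.99 and at least six standards within 25% of nominal.
5. Calculate C = R/b from the accepted curve nearest in injection time, after confirming negligible blanks. The intercept contains endogenous lipid, so do not subtract it.
6. Plot slopes and controls over time, because drift is poorly understood and unpredictable. Controls should show no trends or steps, and a coefficient of variation within 25%.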